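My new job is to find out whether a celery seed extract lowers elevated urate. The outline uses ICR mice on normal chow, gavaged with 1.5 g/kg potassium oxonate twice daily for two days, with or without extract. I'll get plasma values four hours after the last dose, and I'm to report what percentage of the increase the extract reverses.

My denominator could be essentially zero. This regimen leaves ICR plasma urate indistinguishable from saline at four hours, probably through incomplete enzyme inhibition, though urate might peak sooner. Other labs' findings are mixed, so I'll measure the gap against saline here before testing any extract. A week of oral oxonate works in Kunming mice, but comes with injured kidneys. For our two days, I can put 1.5 g/kg inosine into each dose and expect a modest 120 µM or so. If oxonate leaves too small a gap, I'll pilot that.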